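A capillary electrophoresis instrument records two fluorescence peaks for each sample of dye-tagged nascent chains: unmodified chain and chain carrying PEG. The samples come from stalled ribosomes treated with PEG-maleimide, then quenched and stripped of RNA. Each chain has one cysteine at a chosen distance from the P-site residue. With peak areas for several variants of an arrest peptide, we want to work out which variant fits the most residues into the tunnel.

The natural first move is to pick one distance and call the variant with the smallest PEG peak fraction the most compact. To see why that fails, consider what produces the peak.

For a cysteine at distance d, the background-corrected areas give

f(d) = modified/(modified + unmodified).

Modification requires that the tunnel leave the cysteine accessible. Call this relative accessibility a(d), running from near zero deep inside to one outside. Even outside, only a fraction P reacts, so approximately

f(d) = P × a(d).

P depends on the variant. Shielding by external structure might explain this, but that is untested. The difference arises in the reaction, so changing the detector cannot remove it.

Comparing variants A and B gives

fA/fB = (PA/PB) × (aA/aB).

Only the second factor concerns burial. Where both cysteines are exposed, it equals one and the comparison measures P alone. Since P can be around a quarter for an extended chain and nearly a half for a compact one, the ranking can reverse.

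Far outside, however, f = P. Each variant's plateau thus supplies its own correction:

a(d) ≈ f(d)/P.

A compact chain spends more residues crossing the tunnel, so a(d) rises at larger d. At 3.5 Å per extended residue, 100 Å holds about 28 residues, or 34 if ten are helical at 1.5 Å each. This is only a rough check.

The procedure follows.

1. Label cysteines at about 20, 25, 30, 35, 40 and 45 under identical conditions, widening the range until both floor and plateau appear.
2. Estimate P separately for every variant.
3. Report the interval where f/P passes one half. Larger distances mean greater compaction, whether local or diffuse.
4. Calibrate with compact and extended references, and verify that protected sites react when RNase is added before labelling.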